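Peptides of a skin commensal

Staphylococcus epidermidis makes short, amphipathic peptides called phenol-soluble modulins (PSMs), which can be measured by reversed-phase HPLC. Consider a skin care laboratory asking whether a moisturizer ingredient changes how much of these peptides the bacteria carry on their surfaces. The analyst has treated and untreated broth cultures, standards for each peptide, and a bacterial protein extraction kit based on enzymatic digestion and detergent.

A surface measurement should begin with unbroken cells. Although digestion seems more thorough, in S. aureus it lowers the PSM recovered with CHAPS below that of a simple wash. One untested explanation is that the peptides adsorb to freed proteins or lipids and sediment during clearing. The same loss is plausible in S. epidermidis but needs checking.

Harvest 5 ml of culture, reserving the medium for separate analysis. Agitate the cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride and centrifuge for 5 minutes at about 20,000g. Dry the liquid, extract the residue with 40% acetonitrile, clear and dry that extract, and redissolve it in water for HPLC. Divide each calibrated mass by the product of culture volume, fraction carried forward and fraction injected.

To validate the method in this species, process intact and lysed portions of one pellet, each with and without peptide added before centrifugation. Recovery is the increase in measured peptide divided by the amount added. Also confirm by SDS-PAGE that washes of both treated and untreated cells contain fewer proteins than a lysate. The kit's cleared extract should never be assumed to contain the total.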